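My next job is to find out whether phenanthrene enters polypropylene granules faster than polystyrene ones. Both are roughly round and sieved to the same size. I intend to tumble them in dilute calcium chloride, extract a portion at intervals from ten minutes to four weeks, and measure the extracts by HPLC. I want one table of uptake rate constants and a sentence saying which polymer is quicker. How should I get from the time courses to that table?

I need to look at the first few points before trusting any constant. Organics can enter both polymers with a fast initial rise, probably as diffusion layers develop inside, though rapid surface binding could look the same. If I force one exponential through zero, k will blend that rise with the slower uptake. It could be twice the slow value, or even ten times, and unequal gaps could swap my ranking.

I'll stay within linear sorption, limit depletion to 10% and sample until the plateau qe is evident. Without that, the models could disagree by orders of magnitude.

Beside the ordinary fit, I'll run q = qe − (qe − q0)exp(−kt), with q0 free and the origin left out. A small q0 won't clear me, so I'll also integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, fitting initial rate r0 and relaxation time τ too.

Then I'll compare residuals at both ends and vary my starting values. If k drops substantially, my table gets separate fast and slow columns. I'll call a polymer quicker only when both refits agree.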